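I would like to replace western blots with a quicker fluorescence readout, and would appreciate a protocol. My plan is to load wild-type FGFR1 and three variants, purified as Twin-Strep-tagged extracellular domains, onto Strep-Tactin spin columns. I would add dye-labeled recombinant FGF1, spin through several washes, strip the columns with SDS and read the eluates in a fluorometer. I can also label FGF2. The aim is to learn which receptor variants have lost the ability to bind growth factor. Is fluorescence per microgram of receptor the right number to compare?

It becomes useful once you know how much ligand a column holds without receptor. On streptavidin-agarose, recombinant FGF1 binds strongly to the beads themselves and comes off with receptor-bound ligand during denaturing elution. Whether that carries over to Strep-Tactin or to dye-labeled protein is unsettled. If it does, an inactive variant will give a bright eluate, and dividing by receptor will leave the error in place.

1. Before using any variants, apply labeled FGF1 and labeled FGF2 to separate empty columns. Match the resin volume, ligand dose, contact time, washes and elution to the planned assay. This step matters most.
2. Run each ligand in parallel on a column carrying wild-type receptor.
3. Read the eluates beside known fractions of each input, diluted in the same SDS buffer. Subtract a buffer blank. These standards convert fluorescence into ligand retained, even if the two proteins carry different amounts of dye.
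4. If the empty column retains far less FGF1 than the receptor column, keep FGF1.
5. If only FGF1 sticks, use FGF2. It is a workable ligand for tagged FGFR1 from U2OS cell lysate on streptavidin-agarose, and your own column comparison will show whether it serves here. It answers your general question about growth factor binding, but does not measure binding to FGF1.
6. If both stick, or you later need FGF1 specifically, the first things to try are different blocking, washes or supports. Repeat the empty-column comparison after each change.
7. Run the variants with the accepted ligand, including an empty column in every batch. Measure the receptor in each eluate, for example on a stained gel.
8. Calculate binding as (ligand from the receptor column − ligand from the empty column) ÷ captured receptor.
9. Repeat with decreasing ligand doses before calling any variant equal to wild type, because saturation hides differences in affinity.

Commit your variant proteins to the ligand whose empty-column reading is far below its wild-type reading.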